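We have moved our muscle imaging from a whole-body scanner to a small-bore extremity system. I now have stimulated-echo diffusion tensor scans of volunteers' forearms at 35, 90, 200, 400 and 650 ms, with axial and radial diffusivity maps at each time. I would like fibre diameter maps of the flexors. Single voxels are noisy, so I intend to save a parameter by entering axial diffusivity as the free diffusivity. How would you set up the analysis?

Calibrate free diffusivity, D0, from your own radial data before fixing it. Axial diffusivity (AD) probably overestimates D0, and the random permeable barrier model compensates with thinner, leakier fibres.

Average each volunteer's radial diffusivity over the flexors at every time, then fit D0, membrane time scale τ and membrane density ζ freely. Divide that D0 by mean AD from 90 to 650 ms. Healthy legs give about 0.9, but that figure comes from one scanner without histology, so use your own cohort's ratio.

Fix each person's D0 at that ratio times their mean AD, and bound τ around the regional estimates. Match every voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise at your scanner's level. Take the median of the best matches, with diameter given by 2√(D0·τ)/ζ.

Refit with D0 shifted by ±10%, and cross-check against the regional fits. Compare your histograms with random parameter draws, which also look realistic. Leave permeability uninterpreted, since it mostly reflects D0 and your τ bounds.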